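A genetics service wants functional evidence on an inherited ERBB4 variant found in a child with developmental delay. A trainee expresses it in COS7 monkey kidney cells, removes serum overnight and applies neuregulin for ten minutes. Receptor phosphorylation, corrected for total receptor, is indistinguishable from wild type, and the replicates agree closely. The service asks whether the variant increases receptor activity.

**Question 1. Can the trainee answer "no"?**

The data do not support that answer. Some activating variants respond to a short dose of ligand just as wild type does, and show their excess phosphorylation only after days of deprivation. Close replicates show that the measurement is precise, but repeating it can miss the same difference every time. For now, the report should read "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

**Question 2. What experiment should come next?**

The essential change is to collect lysates after the sustained deprivation used for a growth test.

1. Verify expression in early-passage lines carrying the variant, wild type or the known activating variant S303F. Include an empty-vector line.
2. Compare S303F with wild type over several days without serum, and choose a time when they clearly differ. About four days is a reasonable starting point for COS7, although no optimum is established.
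3. Plate all lines in complete medium with room to grow. The next day, which is day 0, wash and remove serum.
4. Maintain each line with and without 50 ng/mL neuregulin-1β from day 0, feeding all wells alike.
5. Lyse at the chosen time and blot for phospho-ERBB4, total ERBB4 and a loading control. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
6. Within each medium, calculate (variant phospho/total) ÷ (wild-type phospho/total). Report total receptor as well, since deprivation can alter it.
7. In parallel wells, divide final viability by day 0 viability and normalise to wild type.

**Question 3. How should the outcome be read?**

Phosphorylation reproducibly above wild type supports activation, especially with increased growth, although it does not establish the cause of the child's condition. There is no validated fold-change threshold. If S303F fails to separate, a negative says nothing. If S303F separates and the variant does not, try another model, such as Ba/F3 cells without IL3, because variants often score in only one system.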